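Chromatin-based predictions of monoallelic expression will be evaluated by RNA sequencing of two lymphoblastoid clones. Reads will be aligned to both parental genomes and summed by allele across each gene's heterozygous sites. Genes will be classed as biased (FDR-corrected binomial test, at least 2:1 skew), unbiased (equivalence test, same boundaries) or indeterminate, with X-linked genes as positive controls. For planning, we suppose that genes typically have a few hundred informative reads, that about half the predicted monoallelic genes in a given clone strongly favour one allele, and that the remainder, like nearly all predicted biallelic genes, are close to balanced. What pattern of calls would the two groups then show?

The straightforward expectation is that, in each clone, about half the predicted monoallelic genes will be called biased and most of the rest unbiased, while nearly all predicted biallelic genes will be called unbiased. Indeterminate calls should be a small minority, mainly genes with low coverage. X-linked genes subject to inactivation should be strongly biased.

The 2:1 boundary is a convention, and its position would matter if many genes lay near a 67% major-allele share. Here they fall into two well-separated groups. With 300 reads, a balanced gene has a 95% sampling range of roughly 44% to 56%, comfortably inside the equivalence limits of 33% and 67%. A gene at, say, 90% lies far outside them. Moving the line to 3:2 or 3:1 would shift some genes into or out of the indeterminate class but barely affect the contrast between groups.

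The expected pattern therefore holds, with roughly half of predicted monoallelic genes called biased against very few predicted biallelic genes, and we will read that enrichment as support for the chromatin predictions.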